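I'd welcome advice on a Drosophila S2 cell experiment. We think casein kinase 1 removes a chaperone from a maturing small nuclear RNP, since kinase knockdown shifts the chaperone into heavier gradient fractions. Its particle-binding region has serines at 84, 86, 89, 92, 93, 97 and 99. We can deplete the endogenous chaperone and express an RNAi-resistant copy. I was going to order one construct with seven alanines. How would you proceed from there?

Your serines lie inside the particle-binding region, so replacing all seven could alter attachment as well as phosphorylation. A loosened chaperone might do its job and fall away without the kinase, giving you a normal gradient. A mutant lacking only the key targets could stay attached and reveal the block. Order both kinds now.

Start with alanines at 86, 89 and 92, since that spacing suits casein kinase 1. Check the choice against conservation and any phosphosite data. Should those undermine it without suggesting another core, use each half of the cluster and a middle set overlapping both.

Add 86/89, 89/92, the trio plus 93, and a construct changing only 84, 93, 97 and 99 to see what those contribute to binding. Keep your seven-alanine construct in case the sites are redundant, and make the trio with glutamates too.

Run everything together, with wild-type rescue and empty vector as controls. Confirm similar expression, then score proliferation and the share of chaperone on particles. Concentrate on whichever version sticks most, even if it is only a pair. Look for stalled RNP maturation and for inhibition when you overexpress it in undepleted cells. Matching glutamates should ease those effects, but a failed mimic would not refute your idea. If the effects are faint, add a mild mutation in a neighbouring subunit that helps push the chaperone off, if you know of one.

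Next, compare the proteins as substrates for purified kinase. If the seven-alanine version is labelled less than the trio yet behaves better in cells, it has probably escaped regulation. The precedent is a single protein whose binding strength was not measured, so test this directly. Your kinase knockdown is ideal: wild-type chaperone should be trapped while a bypassing version keeps leaving.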